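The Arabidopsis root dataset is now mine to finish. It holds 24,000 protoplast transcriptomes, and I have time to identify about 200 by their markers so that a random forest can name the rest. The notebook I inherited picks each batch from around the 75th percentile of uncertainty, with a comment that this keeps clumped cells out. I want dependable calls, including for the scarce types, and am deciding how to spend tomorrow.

Once doublets are gone, moderately uncertain cells tend to train a classifier less well than random ones, whereas the most uncertain tend to train it better. So that setting has to go. I will filter doublets first, compute H = −Σ p log₂ p over each unlabeled protoplast's class probabilities, label the ten largest, refit, and repeat. Anything resembling a clump I can reject on inspection without lowering the whole selection. I don't know how much I will gain here, so I would need annotated roots and a random baseline to measure it.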